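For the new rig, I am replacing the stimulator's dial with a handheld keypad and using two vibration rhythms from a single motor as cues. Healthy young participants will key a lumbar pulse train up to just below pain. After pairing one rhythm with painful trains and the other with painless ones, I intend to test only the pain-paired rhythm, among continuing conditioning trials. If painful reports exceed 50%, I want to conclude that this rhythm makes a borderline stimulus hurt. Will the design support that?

I must test both rhythms with the same train and compare them within each person. Without that, my conclusion fails. In lower-back conditioning with vibration cues, a train self-set just under threshold is called painful about three quarters of the time, and mostly hurts after either cue. I could therefore beat 50% with no difference between the rhythms. A keypad still leaves participants setting their own level.

My measure will be the proportion painful after the pain-paired rhythm minus the proportion after the other. That can detect conditioning despite an overshoot of this size, although a ceiling could reduce it.

To leave room for the difference, I will pilot the final train on the new rig, computer-delivered among both kinds of conditioning trial. I want about 50% averaged over rhythms, rechecked after every recalibration. If it runs high, I will try two pulses or a lower target and repeat the pilot, since neither is certain to work. With a lower target, I will also verify that the painful train still hurts. The second rhythm goes into the test schedule today.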